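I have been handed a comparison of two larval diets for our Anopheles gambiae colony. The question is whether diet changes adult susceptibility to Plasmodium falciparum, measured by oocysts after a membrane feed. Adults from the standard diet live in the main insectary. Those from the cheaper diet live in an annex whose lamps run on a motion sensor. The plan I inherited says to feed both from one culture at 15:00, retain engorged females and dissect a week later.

The motion sensor bothers me, because the annex will be dark for much of the day. My first thought is that this only changes how many females feed, which sorting would handle. But in Anopheles coluzzii, darkness from a few hours before the meal until the following morning raises oocyst prevalence and intensity, despite the same feeding hour and similar meals. I could therefore blame the cheap diet for an effect of the annex, and no model could untangle them. My species is untested, so I will treat that direction as an expectation to check.

First, I will put age-matched cups from both diets in each room and have the annex lamps put on the same 12:12 timer.

Second, every cup will get three hours of darkness before feeding, foil during feeding, and about 18 hours in an identical opaque container afterwards. Then the normal cycle resumes. I will not trim this period, since it is unknown which part matters. I will log temperature and humidity inside the containers.

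Third, I will measure the lighting effect here. Over several feeds, I will split one cohort and culture between dark and lit cups in a single incubator. Red cell counts from a subsample of freshly fed midguts will show whether meal sizes differ.

Fourth, I will model prevalence as binomial and counts as negative binomial, adding zero inflation if needed. Diet and room will be fixed effects in the main comparison, and lighting will be fixed in the side experiment. Feed and cup will be random, and I will inspect each feed separately too.

Finally, I will look for at least 50% prevalence and five oocysts per midgut in the standard-diet controls. I will report those values beside the diet effect on both outcomes, because prevalence can saturate while counts still differ.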